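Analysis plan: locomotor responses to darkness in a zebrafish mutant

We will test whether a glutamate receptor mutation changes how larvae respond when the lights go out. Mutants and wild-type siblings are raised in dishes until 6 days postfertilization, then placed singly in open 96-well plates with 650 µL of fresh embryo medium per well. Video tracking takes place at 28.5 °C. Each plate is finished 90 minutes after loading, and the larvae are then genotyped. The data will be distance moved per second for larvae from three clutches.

Open wells become a concern when tracking continues for days. Evaporation concentrates the salts, and each daily refill abruptly dilutes them and disturbs the animals. Such recordings are better run under optical adhesive film, which young larvae appear to tolerate, with bubble-containing wells excluded. Here the larvae spend only 90 minutes in the plate. Little water will evaporate and no refill is needed, so film would cost wells through bubbles for no expected gain. We will use open plates as usual.

1. Load larvae without knowledge of genotype, keeping the volume equal across wells. Run every plate at a similar time of day.
2. Use a detection threshold established on a spare plate, with detected movements checked against video under both lighting conditions.
3. Allow 30 minutes of acclimation in the light. Then record three cycles of 10 minutes of darkness and 10 minutes of light, logging temperature throughout.
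4. Inspect the larvae and tracks before genotypes are revealed. Exclude empty or doubly loaded wells, dead or injured animals, and wells in which the software followed something other than the larva.
5. Genotype the larvae, remove those with ambiguous calls, and report all exclusions by group where the genotype is known.
6. For each larva, subtract distance moved in the five minutes before each dark period from distance moved in its first five minutes. Average the three differences to obtain the primary outcome.
7. Fit a linear model of this outcome with genotype as the predictor and plate as a blocking factor, using one clutch per plate. Report the genotype difference with its 95% confidence interval.
8. Plot activity over time for each genotype and clutch. Confirm that wild types increase their movement in darkness, and show baseline activity so that readers can judge whether mutants have a general movement defect.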